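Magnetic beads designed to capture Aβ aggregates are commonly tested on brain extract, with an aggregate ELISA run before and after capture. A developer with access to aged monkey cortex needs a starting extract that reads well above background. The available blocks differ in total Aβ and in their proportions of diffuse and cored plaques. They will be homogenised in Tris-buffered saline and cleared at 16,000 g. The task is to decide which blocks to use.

Begin with blocks rich in diffuse plaques, and reconsider if the clearing spin changes. Selecting by total Aβ gives credit for dense cores, which are largely discarded with the pellet. Loose deposits, by contrast, seem to disperse into particles that a 16,000 g spin leaves behind in the liquid. A block with less Aβ and few small oligomers may consequently make the strongest extract, yet make the weakest at 100,000 g.

Support for this pattern is slender and comes from mice, so confirm it in the monkey tissue. Prepare equal masses identically, ultracentrifuge a portion of each supernatant at 100,000 g, and titrate both fractions with the intended antibodies. Prefer the block whose 16,000 g supernatant gives the greatest volume multiplied by dilution factor at the target signal.

The two concentrations give the sedimentable share, 1 − C100/C16. When it is large, successful capture says little about small oligomers. Such an extract must also be mixed during dispensing, spared further clearing, and checked for consistency across aliquots and after freezing.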